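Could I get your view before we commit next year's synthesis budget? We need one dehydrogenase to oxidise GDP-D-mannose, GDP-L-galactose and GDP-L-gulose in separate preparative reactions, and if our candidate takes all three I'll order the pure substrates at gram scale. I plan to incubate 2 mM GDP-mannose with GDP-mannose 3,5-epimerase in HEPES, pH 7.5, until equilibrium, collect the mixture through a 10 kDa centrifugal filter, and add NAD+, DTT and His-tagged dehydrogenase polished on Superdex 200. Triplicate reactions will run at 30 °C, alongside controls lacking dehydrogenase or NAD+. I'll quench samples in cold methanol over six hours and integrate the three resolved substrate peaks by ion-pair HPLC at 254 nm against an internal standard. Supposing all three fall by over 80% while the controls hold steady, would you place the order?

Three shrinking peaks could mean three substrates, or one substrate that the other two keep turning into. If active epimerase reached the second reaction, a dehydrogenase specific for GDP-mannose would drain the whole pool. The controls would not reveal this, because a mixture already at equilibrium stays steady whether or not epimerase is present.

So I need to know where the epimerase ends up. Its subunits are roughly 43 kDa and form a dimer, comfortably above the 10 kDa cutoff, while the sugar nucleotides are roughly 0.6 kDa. That margin makes it natural to assume that the filtrate is enzyme-free, and for bulk protein removal it is a good assumption. Your conclusion needs more, though, since a catalytic trace has six hours to work and a nominal cutoff does not promise complete retention. Sizes alone cannot say whether enough gets through. There is limited experimental evidence from sugar-nucleotide epimerase reactions that activity can survive ultrafiltration, although how often is unclear. If it does here, one true substrate could look like three.

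I would not order on depletion alone. Add 2 mM fresh GDP-mannose to some filtrate, without dehydrogenase, and follow it for six hours at 30 °C. Growth of the other two peaks reveals active epimerase, in which case purify small amounts of each isomer by HPLC and test them separately. Commit the budget only when all three are consumed in reactions shown to lack epimerase activity.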